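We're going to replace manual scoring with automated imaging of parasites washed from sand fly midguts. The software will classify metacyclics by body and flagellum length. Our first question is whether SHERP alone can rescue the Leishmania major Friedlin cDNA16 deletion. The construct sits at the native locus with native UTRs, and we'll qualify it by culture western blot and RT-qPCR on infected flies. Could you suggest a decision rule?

Add a SHERP antibody channel. This add-back can pass both your expression tests yet show no protein in the fly, and shape measurements won't reveal that.

Stain day 12 gut parasites from the SHERP, wild-type, deletion and intact-locus lines together, linking each cell's signal to its stage. Once the controls behave, call SHERP insufficient only if its protein is normal and just the intact locus rescues. If both signal and metacyclics are lacking, missing protein could be either the cause or the consequence of arrest, so record that outcome as "sufficiency unresolved."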